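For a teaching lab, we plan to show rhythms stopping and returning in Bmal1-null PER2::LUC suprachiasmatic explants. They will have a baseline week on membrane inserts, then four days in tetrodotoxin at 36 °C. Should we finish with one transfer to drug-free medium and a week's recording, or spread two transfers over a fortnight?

You're counting on impaired tissue to restart once a blocker is removed, which isn't guaranteed even for reversible drugs. These mutants usually need a second washout after days in MDL-12,330A or H-89, although wild types don't. That unexplained delay depends on which drug was used, however. Those two inhibit the cAMP pathway. Yours blocks sodium channels, and both genotypes recover immediately after its removal.

Take the single transfer. Move each insert into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, seal the dish, and record for the week. Have the students look for repeated peaks and compare their spacing with the same slice's irregular baseline.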